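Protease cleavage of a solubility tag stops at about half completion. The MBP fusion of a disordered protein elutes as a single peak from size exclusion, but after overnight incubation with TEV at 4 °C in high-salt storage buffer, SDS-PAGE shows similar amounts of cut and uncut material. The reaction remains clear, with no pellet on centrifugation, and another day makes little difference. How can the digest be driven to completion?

A plateau most likely means the remaining sites are buried in soluble oligomers, which can stay clear and elute as one peak. Check whether that peak ran near the void, and add fresh TEV to an aliquot.

- If cleavage stays stuck, loosen the assemblies by diluting fivefold and including 1 to 2 M urea, then add more TEV.
- If cleavage resumes, the protease was limiting. Use 1:10 to 1:20 TEV by mass with fresh 1 mM DTT at room temperature for four hours. Lower the salt to 150 to 300 mM only if the product stays soluble.

If neither works, remove uncut fusion by size exclusion in denaturant, since cut and uncut chains may associate. Longer term, add a short flexible spacer beside the site.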